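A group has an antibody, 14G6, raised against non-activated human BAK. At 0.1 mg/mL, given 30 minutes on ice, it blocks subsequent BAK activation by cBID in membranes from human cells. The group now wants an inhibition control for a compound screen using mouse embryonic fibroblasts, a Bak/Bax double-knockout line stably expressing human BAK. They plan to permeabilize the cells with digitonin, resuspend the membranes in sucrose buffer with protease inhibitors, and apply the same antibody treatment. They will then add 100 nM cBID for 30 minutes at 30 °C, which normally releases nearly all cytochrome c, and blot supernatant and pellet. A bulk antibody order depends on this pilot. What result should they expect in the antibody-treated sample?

The antibody was raised against human BAK, and the new membranes come from mouse cells, so species is the first thing to consider. What the antibody must recognize, though, is the protein, and this line expresses human BAK. Its epitope should be present.

Could cytochrome c escape by a route that the antibody cannot block? In ordinary fibroblasts, cBID could activate mouse BAK or BAX and bypass the inhibition. Both are deleted here, so release should depend on the human protein. Digitonin can damage mitochondria when overused, but nothing suggests that in this established assay, and permeabilization gives the antibody access to the outer mitochondrial membrane.

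Next come the amounts. A stable line may carry more BAK than the human cells did, and a modest unblocked fraction could release much of the cytochrome c. However, 0.1 mg/mL of IgG is about 670 nM, with two binding sites per molecule, which should comfortably exceed the BAK in a typical membrane suspension. The 100 nM cBID is a strong stimulus, but the antibody has a thirty-minute head start and remains present during the warm incubation.

The surroundings of BAK also change, since it now sits among mouse partners such as VDAC2. These could conceivably cover the epitope, but resting BAK associates with the corresponding proteins in human membranes, where the antibody works. Nor is there good reason to think the BAK has already activated and lost the recognized shape, because these mitochondria normally hold their cytochrome c until cBID arrives. Sucrose and protease inhibitors should not disturb antibody binding.

They should therefore expect 14G6 to block release, leaving most cytochrome c in the pellet and little in the supernatant, much like a sample without cBID. I would run the pilot as planned, reading it against an untreated sample and a sample given cBID plus an irrelevant matched antibody. I am fairly confident of strong protection, even if a faint supernatant band remains, and that result would justify the bulk order.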